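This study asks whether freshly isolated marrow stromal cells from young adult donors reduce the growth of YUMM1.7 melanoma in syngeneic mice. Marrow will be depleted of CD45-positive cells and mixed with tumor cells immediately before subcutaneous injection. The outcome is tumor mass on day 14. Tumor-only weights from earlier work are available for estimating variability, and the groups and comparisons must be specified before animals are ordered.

Each tumor mass arises from two weeks of growth after a possibly brief stromal influence, whose strength need not rise with dose. Suppression can be clear at 0.1 stromal cells per tumor cell, weak at 1, and absent at 2. A design starting at equal numbers and escalating could therefore miss it.

All mice will receive 10⁶ tumor cells and be randomized, twelve per group, to 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. A specificity group will receive 10⁵ CD45-positive cells instead.

The primary contrast will be 10⁵ stromal cells against none, reported as the difference in mean mass with a 95% confidence interval. Higher doses will be compared with control separately. We will neither pool doses nor rely on a linear trend, since either could conceal an effect confined to the lowest dose.

Evidence across laboratories is mixed, and this melanoma line may respond differently, so we will retest the best ratio in an independent cohort, adding 0.03. Any negative conclusion will name the doses it covers. With the tumor inoculum fixed, we cannot distinguish ratio from absolute stromal number.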